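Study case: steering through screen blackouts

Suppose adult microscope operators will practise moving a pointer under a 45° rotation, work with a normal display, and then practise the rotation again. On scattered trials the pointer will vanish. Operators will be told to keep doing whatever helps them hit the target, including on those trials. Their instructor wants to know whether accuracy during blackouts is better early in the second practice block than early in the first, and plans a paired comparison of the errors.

Use the paired comparison as planned, with blackout error as the outcome.

Question 1. When does a faster change on no-feedback trials give a misleading impression of relearning?

Answer. The difficulty arises when people alternate between aiming to counter a rotation and dropping that aim to reach straight, and the straight reaches are taken as pure implicit adaptation. In adult reaching, those probes can rise faster on second exposure even while the aftereffect shrinks. The early gain is backed only by borderline findings recognized in retrospect, but calling it implicit savings is unsafe. Claims of that kind call for clamps or aim reports, aftereffect blocks and a control with matched normal practice.

Question 2. Which fact makes the instructor's comparison appropriate?

Answer. Operators are told to keep using whatever works when the pointer vanishes. These trials therefore measure total performance without vision, which is exactly what the instructor wants to know. Continuing to aim is correct behaviour. Adaptation left from the first block, or savings in some other implicit process, also counts if it brings the pointer nearer the target. Likewise, any suppression caused by the normal display is part of how operators really perform under this routine. The answer holds however those contributions are divided.

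Question 3. How should the instructor calculate and report the result?

Answer. Choose the same early window in both blocks, such as the first five blackout trials. For each trial, calculate the absolute angle between the target and the direction the hidden pointer travelled. Average within each operator and block, then subtract the second-block mean from the first. Calculate the mean of these differences across operators and its 95% confidence interval. Overall savings under a rotation is real, so expect a positive difference. If the interval lies above zero, report that early blackout accuracy is better in the second block by that many degrees.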